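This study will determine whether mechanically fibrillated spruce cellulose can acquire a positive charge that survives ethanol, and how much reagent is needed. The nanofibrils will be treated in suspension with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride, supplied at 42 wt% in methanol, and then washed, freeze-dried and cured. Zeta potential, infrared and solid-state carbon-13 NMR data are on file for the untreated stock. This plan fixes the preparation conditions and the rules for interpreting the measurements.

Primary condition. All conclusions will be based on batches reacted at pH 8 for 24 hours. With washing ahead of curing, the conventional pH 4 can leave no detectable silane, probably because too little condenses in time. Using it could lead us to reject a workable reagent.

Preparation. For the reference batch, 83 mL of silane solution will be stirred in 333 mL water for two hours, after adjustment to pH 8 with dilute sodium hydroxide. Meanwhile, 33 g of 3 wt% fibrils will be mixed with 133 mL methanol for half an hour. We will unite the liquids, restore pH 8 if necessary, and stir for 24 hours at ambient temperature. Solids will be collected by centrifugation, thoroughly water-washed, freeze-dried, and held at 110 °C for two hours. This cure is a starting choice, as no optimum is known.

Retention. Treated and untreated samples will both be washed with ethanol before measurement. A batch will pass if its zeta potential is positive while the control is negative in the same medium, and its spectra show alkyl chains. The relevant signals lie at 12–33 ppm in NMR and near 2850 and 1467 cm⁻¹ in the infrared.

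Dose. We will calculate mmol of silane per gram as 1000 × solution mass × 0.42 / (496 × dry cellulose mass), with masses in grams. The reference supplies about 60 mmol/g. Smaller doses are unproven, so half and quarter doses will be run beside it at pH 8. We will adopt the lowest that passes consistently.

Aggregation. Every redispersed product will be imaged by electron microscopy. Particles on the order of 10 µm are an expected cost and will be reported with the charge.

Interpretation. We will claim retention only, because deposited polysiloxane and covalent grafts both satisfy these criteria. Conclusions will not extend to oxidized fibrils, other silanes or prolonged alkali exposure.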